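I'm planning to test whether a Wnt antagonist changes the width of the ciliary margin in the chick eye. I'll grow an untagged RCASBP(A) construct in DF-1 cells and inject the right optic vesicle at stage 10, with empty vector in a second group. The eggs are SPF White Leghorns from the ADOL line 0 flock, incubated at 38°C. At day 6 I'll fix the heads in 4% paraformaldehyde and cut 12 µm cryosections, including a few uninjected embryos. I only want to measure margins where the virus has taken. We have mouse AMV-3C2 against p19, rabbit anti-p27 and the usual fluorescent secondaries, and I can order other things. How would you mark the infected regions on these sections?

The construct has no tag, but RCASBP(A) is replication competent, so infected cells make Gag whether or not they carry the antagonist. Both available antibodies recognise parts of Gag and would mark the experimental and empty vector groups on equal terms.

The main way this could mislead is through endogenous viral proteins, which can make uninfected chicken tissue stain. Line 0 lacks the endogenous leukosis virus loci responsible, and SPF status makes a stray infection unlikely. These birds are also susceptible to subgroup A, so neither background Gag nor resistance should be a problem.

Timing looks generous. Stage 10 falls at about a day and a half, leaving four and a half days before fixation. Integration and expression take somewhat under a day, which allows several rounds of spread while the optic cup is still dividing quickly. The margin cycles more slowly later on, but it inherits provirus from its early progenitors. I therefore expect broad patches with abundant Gag, and only the most recently infected cells should be missed.

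The p19 epitope normally tolerates paraformaldehyde, and an antibody crosses a permeabilised 12 µm section well within an overnight incubation. Pigment may dim the signal in the outer epithelium, but it should not obscure the adjacent inner layer.

Gag does not prove that the insert is expressed, since deleted viruses can gain ground during replication. With a fresh stock and only a few rounds in the embryo, I expect them to remain a minority, so I would not add an in situ probe just to map infection. A secreted antagonist may also act several cell diameters beyond a patch, which means that unstained neighbouring tissue is a poor control. The comparison should be with equally infected empty vector margins.

I would stain with AMV-3C2 and a fluorescent anti-mouse secondary, counterstain with DAPI, and measure the margins that are p19 positive. My one check would be to stain the uninjected sections alongside and use them to set a single threshold for both groups, since virus can reach the left eye. I am very confident that this will work without ordering another marker.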